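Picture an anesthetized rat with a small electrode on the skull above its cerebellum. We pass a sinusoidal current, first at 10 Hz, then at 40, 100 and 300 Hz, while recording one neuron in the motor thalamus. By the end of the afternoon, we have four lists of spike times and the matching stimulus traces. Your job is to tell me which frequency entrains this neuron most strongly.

Thalamic cells under cerebellar stimulation often fire at two phases half a cycle apart, especially at the frequencies that drive them best. The likely reason is that oppositely oriented Purkinje cells take turns being excited, and their outputs converge.

Suppose half the spikes fall at 50° and half at 230°. Draw each as an arrow and average them. You get nothing, despite perfect timing. The length of that average is the ordinary phase-locking value, PLV1 = |mean(exp(iθ))|.

Now double the angles. You get 100° and 460°, which point the same way. So PLV2 = |mean(exp(2iθ))| equals one.

I want both numbers and a histogram for all four lists, because our neuron may have one peak at 10 Hz and two at 100. Take the bigger number, and call the cell responsive if it tops 4.2/√N, a deliberately strict bar for N spikes. If the bigger number is also PLV2, call it bimodal, once you have excluded stimulus artifacts.

Then draw both tuning curves to find your best frequency. Remember as you compare them that peaks must be half as wide to earn the same score on PLV2.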